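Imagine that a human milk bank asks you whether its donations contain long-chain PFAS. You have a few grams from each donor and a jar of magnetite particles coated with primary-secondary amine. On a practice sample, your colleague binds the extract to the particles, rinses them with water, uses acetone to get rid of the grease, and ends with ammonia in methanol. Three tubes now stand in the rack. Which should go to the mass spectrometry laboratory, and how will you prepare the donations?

Send the acetone. Many of you chose the third tube, because weak anion-exchange cartridges keep these acids through a solvent wash until base releases them. On these particles, binding seems to mix electrostatic and hydrophobic attraction, and thirty seconds in acetone is enough to elute most of the analyte. The third tube probably gets what little is left, so you could report a false negative.

For the donations, then, deal with the grease first. Put isotope-labelled standards into 2 g of milk. Add 2 mL of water, 2 mL of acetonitrile with 0.1% formic acid, and 1 g of sodium chloride, then extract and centrifuge. Give the supernatant an hour at −20 °C and filter away the fat and protein.

Next, take 1 mL, dilute it twentyfold with water, and bring it to pH 6. Around pH 8 the surface is no longer positive. Vortex for ten minutes with 20 mg of particles and pull them aside with a magnet. Resist adding more or waiting longer, as either can cost you recovery.

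Now sonicate the particles for 30 seconds in 2 mL of acetone, and keep that liquid. Take out the particles, blow it nearly dry with nitrogen, and dissolve the residue in 200 µL of methanol. Ship it in polypropylene, with no PTFE liner, since fluoropolymers can contaminate it. Any fat-soluble analysis will need a separate portion of milk or eluate.

This rests on one laboratory's material, and the split among successive tubes is inferred. Before touching a donation, run blanks and control milk with and without a spike, and measure every fraction. This time add the labelled standards after elution, or they will disguise losses. Subtract the unspiked amount from the amount found, divide by the amount added, and multiply by 100, accounting for your aliquot. Your final method should achieve corrected recoveries of 70–120%, with relative standard deviations below 20%. Test afresh for short chains, neutral precursors or another amine sorbent.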